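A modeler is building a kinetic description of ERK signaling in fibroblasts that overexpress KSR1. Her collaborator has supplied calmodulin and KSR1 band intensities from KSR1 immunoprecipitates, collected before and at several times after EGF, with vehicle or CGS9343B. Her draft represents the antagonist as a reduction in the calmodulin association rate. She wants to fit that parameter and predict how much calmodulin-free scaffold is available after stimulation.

Start with what produces each band. If a precipitate contains an amount S of scaffold with fractional occupancy f, the scaffold signal is aS and the calmodulin signal is bqfS. Here a and b are detection factors, and q is the fraction surviving handling.

Their ratio is R = (bq/a)f. Cellular differences can persist through lysis and precipitation in calcium-containing buffer. Assuming equal q, scaling resting vehicle to 1 therefore gives relative occupancy.

Now let stimulation release a fraction d, and let the drug prevent a fraction p of that release without altering resting occupancy. Defining ΔR = R(stimulated) − R(resting) gives:

ΔR(vehicle) = −d

ΔR(drug) = −d(1 − p)

p = 1 − ΔR(drug)/ΔR(vehicle)

Obtain d from the vehicle time course first, verify that resting ratios match, and then calculate p. EGF rapidly strips calmodulin from KSR1 and CGS9343B prevents this, so expect both near 1.

Fit an inhibited release step. Slower association would predict more calmodulin-free scaffold, whereas the drug leaves less. Support comes from one antagonist in one overexpressing line, so check receptor activation and an unrelated inhibitor before assigning a molecular mechanism.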